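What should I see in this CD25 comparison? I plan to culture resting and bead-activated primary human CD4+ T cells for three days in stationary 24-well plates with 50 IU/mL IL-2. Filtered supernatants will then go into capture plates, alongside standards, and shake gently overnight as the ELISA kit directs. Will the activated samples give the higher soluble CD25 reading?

Yes, they should, although long agitation ahead of an activation readout is worth a moment's thought. Motion can change the state of cells as well as mix them. When activated CD4+ cultures are agitated for days, surface CD25 and ICAM-1 can decline despite added IL-2, perhaps because the cells lose support from their neighbours. Results conflict between labs, so anyone shaking such cultures should check both markers against static ones.

That effect needs cells on the shaker, and your filtered samples contain none. All the soluble CD25 will have been released while the cultures stood still. Shaking the ELISA plate just helps the protein reach the capture antibody, for standards and samples alike.

Follow the kit, read concentrations from the standard curve, and interpret the difference in the ordinary way.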